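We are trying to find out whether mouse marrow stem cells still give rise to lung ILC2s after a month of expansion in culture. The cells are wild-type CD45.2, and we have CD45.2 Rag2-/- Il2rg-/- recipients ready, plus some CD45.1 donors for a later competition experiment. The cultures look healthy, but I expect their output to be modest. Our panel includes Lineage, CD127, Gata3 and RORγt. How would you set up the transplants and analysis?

The usual approach is to count every Lineage- CD127+ Gata3-high cell as graft-derived, but these recipients can have a small lung population of their own that fits that description. With modest output, it could be your whole signal. Those cells lack ST2 and CD25, so your priorities are adding both stains and examining untransplanted mice. The evidence comes only from descriptive staining of unirradiated lungs, and some labs find no such cells, so see what your colony shows.

1. If possible, use a reporter or congenic allele that separates the host from every donor. CD45.1 competitors will not separate your cultured cells from the host. Even labeled cells must be shown to mature.

2. Set up cultured-cell, fresh wild-type marrow and no-transplant groups with identical conditioning. You can give 200 cGy twice, four hours apart, and transplant the following day, using two million cells for the fresh marrow. Harvest at six weeks and stain all groups together. Irradiation may leave the background in place.

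3. Select Lineage- CD127+ Gata3-high RORγt- events and then the ST2+ CD25+ subset. That subset should be all but absent in the no-transplant group and obvious with fresh marrow. Record absolute numbers and frequencies.

4. Look for donor B or T cells, so that you do not confuse failed engraftment with lost ILC2 potential.

5. Claim ILC2 production when the mature subset clearly exceeds background. Gata3-high cells without the markers might be host cells, arrested progeny, or progeny whose markers changed through culture. They remain inconclusive until traced, which needs a donor label or genotyping of sorted cells, for example at Rag2.

6. For the competition, add a fresh CD45.1 plus fresh CD45.2 group with the same conditioning and harvest date. After irradiation, CD45.1 may lead slightly at first, while CD45.2 tends to win later. In each mouse's mature gate, divide CD45.2 by CD45.1 values for counts and marker intensities, then judge the cultured-cell ratios against that control.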